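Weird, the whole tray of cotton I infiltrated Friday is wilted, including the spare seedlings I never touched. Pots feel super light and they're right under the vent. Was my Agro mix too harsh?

Almost certainly not. The untouched seedlings wilted too, and light pots under a vent point to the tray having dried out.

Stand the pots in a few centimetres of room-temperature water for 30 to 60 minutes, until they feel heavy, then drain them. Very dry compost sheds water poured from above, so soaking works better. Move the tray out of the draught and keep it out of strong light for the rest of the day. Cotton usually perks up within hours, and you should know by tomorrow morning.

If the infiltrated cotyledons recover, carry on and note the drought. They should be fine for localisation or a yes-or-no expression check, and VIGS plants are worth keeping if the growing tips are alive. I'd repeat anything quantitative or stress-related, since drought changes gene expression and may have reduced transformation. Sow a backup tray today so that you lose less time if they stay limp or the cotyledons turn crisp.

Keep the same Agro mix next time. Injury from it would show as yellow or dead patches in the infiltrated areas, with the spares looking healthy. Water well a few hours after infiltrating, and before a weekend leave the pots on wet capillary matting, away from the vent. Lifting a pot is the easiest check, as it gets light before the seedlings droop.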